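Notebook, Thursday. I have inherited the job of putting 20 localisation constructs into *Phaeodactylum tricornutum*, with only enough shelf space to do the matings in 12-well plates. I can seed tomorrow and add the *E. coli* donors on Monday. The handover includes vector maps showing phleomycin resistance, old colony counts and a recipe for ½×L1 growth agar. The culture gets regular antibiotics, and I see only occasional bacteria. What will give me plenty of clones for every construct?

Colony counts like these come from two things multiplied together: how many diatoms meet the donor, and how readily each becomes an exconjugant. Growth on agar with 5% LB can roughly double each. The inherited recipe would miss both gains, so changing it is my priority. My instinct is to starve the bacteria, but so few of them are no reason to leave LB out.

First, I will check the maps for adjacent CEN6 and ARSH4, since separating them impairs maintenance.

Today I will autoclave 10 g agar in 450 mL water, let it reach 50°C, stir in 500 mL sterile L1 and 50 mL LB, and fill the wells.

One day of pre-growth needs 4 × 10⁷ diatoms per well, halved for each additional day. Friday to Monday is three days, so I will seed 1 × 10⁷ and leave them lit at 18°C.

On Monday I will look for bacterial overgrowth. If it is heavy, I must clean up the culture and compare media before continuing. Otherwise, I will grow donors to an OD600 of 0.8–1.0, concentrate them a hundredfold, and add 50 µL per well. Once dry, the plates get 90 minutes in the dark at 30°C, followed by two days under growth conditions. Then I will move the cells onto ½×L1 with 20 µg/mL phleomycin for 7–10 days, hoping for around 200 colonies per well.

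I need a no-donor well and a vector without the maintenance region, which should yield at least a hundredfold fewer colonies. Since the LB evidence covers only one strain, I will also raise cells on both media and mate equal numbers on LB agar made as above.

Finally, I will passage the clones, check on LB at 37°C that the donors are gone, and verify the episomes by transforming extracted DNA into *E. coli*.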